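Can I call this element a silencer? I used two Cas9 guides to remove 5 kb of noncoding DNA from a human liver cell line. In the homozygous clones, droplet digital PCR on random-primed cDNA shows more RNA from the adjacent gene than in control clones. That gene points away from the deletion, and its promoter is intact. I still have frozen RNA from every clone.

A PCR assay on random-primed cDNA counts any RNA spanning the amplicon, whatever its strand or starting point. Your extra copies therefore need not come from the gene's own promoter. Suppose an unannotated RNA starts on the far side of your element and normally terminates within it. With its ending cut out, it can continue into your gene, even though the gene points away.

Make stranded RNA-seq libraries from edited and control clones. View unique reads on each strand across the element and both flanking genes, lowering the axis limit until faint intergenic signal shows. In controls, look for transcripts that start outside the cuts and end between them. In edited clones, see whether these fade to background before reaching the gene. If one persists, confirm that it connects the deletion junction to the gene using strand-specific RT-PCR or long reads.

A continuous transcript leaves the silencer claim unresolved, and inserting a terminator would test whether it causes the rise. If good coverage shows no extension, readthrough is unlikely and a silencer remains a candidate.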